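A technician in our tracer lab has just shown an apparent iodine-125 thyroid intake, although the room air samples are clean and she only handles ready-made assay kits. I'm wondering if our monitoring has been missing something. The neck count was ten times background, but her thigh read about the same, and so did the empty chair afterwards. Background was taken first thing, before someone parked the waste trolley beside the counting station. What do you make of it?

This is almost certainly raised background from the waste trolley. A thyroid intake would make her neck read well above her thigh, and it could not leave an empty chair reading the same as both. Nothing here suggests your air monitoring has missed anything.

- Count the empty chair with the trolley in place, then move the trolley well away and repeat. A return to the morning's background confirms the cause.
- If the count stays high, look for other sources nearby and wipe test the chair, probe cover and floor. Clean or replace anything contaminated.
- If those are clean, check the energy window and the detector's response with your check source, or try another instrument.

Once background is normal, recount her neck and thigh in the usual geometry, since the high background could have hidden a small real signal. Iodine-125 stays in the thyroid for weeks, so a day's delay loses nothing. If her neck still reads clearly above her thigh, exclude skin and clothing contamination and ask your radiation protection adviser to assess the dose.

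Meanwhile, tell her it looks like a false alarm, and keep the original result on file with the explanation. In future, take a background immediately before each person and store the waste away from the counter. Survey the trolley too, in case it needs better shielding.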